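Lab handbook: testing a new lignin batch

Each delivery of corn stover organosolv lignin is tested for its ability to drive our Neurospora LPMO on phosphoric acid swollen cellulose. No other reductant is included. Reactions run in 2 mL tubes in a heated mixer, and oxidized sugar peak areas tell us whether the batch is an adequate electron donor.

A good batch can look weak if tested from yesterday's warm lignin and cellulose slurry, even with nothing removed.

1. Keep lignin dry and unwashed, because soluble phenolics apparently carry its electrons.
2. Add buffer, cellulose and enzyme together, promptly and identically across tubes, because waiting can reduce yield.
3. If delayed, postpone everything, so the lignin stays dry.
4. Check any necessary hold, since evidence is sparse and labs disagree. Using replicates with equal enzyme exposure, require a held-to-fresh ratio of blank-corrected oxidized peak areas near or above one.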